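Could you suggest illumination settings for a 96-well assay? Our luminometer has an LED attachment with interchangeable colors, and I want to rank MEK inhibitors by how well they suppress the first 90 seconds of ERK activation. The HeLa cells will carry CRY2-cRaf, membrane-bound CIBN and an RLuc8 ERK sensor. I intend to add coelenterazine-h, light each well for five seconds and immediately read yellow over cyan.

Most people would reach for 440 nm, near CRY2's peak. However, five seconds of that light lowers cyan and raises your ratio without CRY2, perhaps through light-excited substrate altering RLuc8. Luminescence takes up to two minutes to recover, so a good inhibitor could look weak.

Fit a 490 nm LED, filtered to exclude 440 nm, and try 100 ms at 55 µW/cm². Follow sensor-only wells containing substrate from baseline through three minutes after the pulse. Rank your compounds once those wells stay flat and uninhibited CRY2 wells respond.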